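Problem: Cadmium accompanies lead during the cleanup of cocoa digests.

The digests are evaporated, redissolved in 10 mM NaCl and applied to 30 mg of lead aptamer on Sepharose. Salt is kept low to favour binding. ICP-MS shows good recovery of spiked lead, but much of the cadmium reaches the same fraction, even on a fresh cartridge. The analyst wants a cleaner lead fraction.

Cause: Dilute sodium chloride leaves nonspecific sites on the sorbent available to divalent metals, so replacing the cartridge will not help.

Remedy: Suppress that binding by conditioning and loading in 5 mM MgCl₂, pH 6.0, and washing with 5 mL of the same solution, all at 4 °C. Omit other salts and buffers.

Check: Run mixed standards through aptamer and poly-T cartridges. Most cadmium should leave before elution, while the eluates should contain about four-fifths and one-tenth of the lead, respectively. Cocoa digests may behave differently, so repeat with a spiked digest.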